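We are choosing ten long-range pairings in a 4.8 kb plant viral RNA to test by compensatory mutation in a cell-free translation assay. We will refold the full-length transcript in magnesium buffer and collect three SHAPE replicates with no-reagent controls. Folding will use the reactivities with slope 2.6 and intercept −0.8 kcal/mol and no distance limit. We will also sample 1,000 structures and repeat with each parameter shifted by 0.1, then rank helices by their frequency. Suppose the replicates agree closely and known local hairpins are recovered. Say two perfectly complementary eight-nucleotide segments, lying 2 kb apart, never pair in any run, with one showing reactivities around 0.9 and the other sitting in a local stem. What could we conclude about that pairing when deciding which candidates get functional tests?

A reactivity near 0.9 is good evidence that the first segment is unpaired in most of your refolded molecules. Close replicates make noise an unlikely explanation, and the recovered hairpins argue against general misfolding. But does a pairing have to be present in most molecules to matter for translation? Long-range contacts in plant viral RNAs can be transient, and some act as switches that compete with a local stem. If a tenth of your molecules formed this one, a segment reading 1.0 when free would still average about 0.9.

The sampling would help only if it could recover such a minority. Your slope and intercept were fitted to ribosomal RNA, with one dominant structure, and they apply the average reactivity to every sampled molecule. At 0.9, the term is 2.6 times the natural logarithm of 1.9, minus 0.8, or about 0.87 kcal/mol. In the usual implementation, each nucleotide pays that for every stack it joins, so this strand adds about 12 kcal/mol to an eight-pair helix, before the cost of opening its partner's stem.

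That penalty suppresses the pairing more than a hundred-million-fold, so even a real minority state would be missing from 1,000 structures. Shifting both parameters by 0.1 removes only about 2 kcal/mol. The runs would therefore agree whether the contact were nonexistent or occasional and essential, and ranking by frequency would discard it either way. None of this shows that it is real, since a random RNA of this length contains well over a hundred perfect eight-nucleotide matches.

I would conclude, with some confidence, only that the pairing is absent from the dominant fold in your buffer. Its function remains open. Fill most of the ten places from your ranking, but reserve two or three for pairings judged independently of SHAPE, by conserved complementarity in related viruses and proximity to known translation elements. If this one qualifies, test it, choosing mutations that preserve the local stem so that a failure to rescue can be interpreted.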